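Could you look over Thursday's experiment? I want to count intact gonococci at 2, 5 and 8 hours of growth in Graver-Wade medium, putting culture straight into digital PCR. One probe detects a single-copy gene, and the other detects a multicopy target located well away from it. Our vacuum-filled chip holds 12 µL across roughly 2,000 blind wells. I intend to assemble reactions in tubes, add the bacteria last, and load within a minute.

I would change one thing above all: keep the bacteria out of those tubes. The reagents can rupture gonococci, and a minute is still exposure. With your multicopy target, one ruptured cell can become several single-positive wells. If you trap it first, it scores as one double positive even after bursting.

At each time point, do the following.

1. Dilute in fresh medium to about 100 colony-forming units per µL, and load 2.5 µL by itself.
2. Draw in 8 µL of cell-free mix made with 5 µL of 2x master mix.
3. Add oil straight away, and cycle after 10 minutes at 95°C.
4. Compute ln[q0/(qA × qB)] from the fractions negative for both targets (q0) and for each (qA, qB). Multiply by wells and dilution, then divide by the suspension volume in those wells.

Plate a dilution series, and run supernatant spun at 1,000 × g for 15 minutes. More singles in the suspension than in the supernatant suggest lysis during handling. I cannot say how much your one-minute version would lose, so include it on a spare chip.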